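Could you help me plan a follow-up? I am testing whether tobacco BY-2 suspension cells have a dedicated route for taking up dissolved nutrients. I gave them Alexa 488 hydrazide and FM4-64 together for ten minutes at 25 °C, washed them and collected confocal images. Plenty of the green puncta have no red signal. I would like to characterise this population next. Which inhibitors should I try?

Before buying inhibitors, test whether that population survives a change in loading. The wall can delay dyes differently by size and charge, so vesicles formed during a short warm pulse may capture just one. Cold pauses endocytosis while both diffuse to the membrane.

Chill the cells for ten minutes, then give both dyes together for 45 minutes on ice. Adding either at warming defeats the purpose. Start with 2 mM Alexa and 10 µM FM4-64. These conditions come from Chara, so establish the loading time for BY-2 and confirm recovery from cold.

Wash in ice-cold medium for ten minutes, verify that there are no cytoplasmic puncta yet, and chase for about 40 minutes at room temperature. Give warm-loaded cells the same chase. For each cell, divide double-labelled puncta by all Alexa-positive puncta.

If the green-only population largely vanishes, report a probable staining or detection effect. That would not prove wall retention, since loading time changed along with temperature. If it remains, extend cold loading until overlap plateaus and check detection limits before pursuing a separate route.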